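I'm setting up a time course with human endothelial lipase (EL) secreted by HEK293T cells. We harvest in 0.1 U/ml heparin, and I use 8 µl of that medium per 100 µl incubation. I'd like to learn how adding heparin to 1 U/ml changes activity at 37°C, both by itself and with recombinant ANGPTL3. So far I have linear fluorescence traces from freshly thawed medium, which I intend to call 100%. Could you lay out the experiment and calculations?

Above all, give the heparin samples their own baseline at every time point. Heparin at this dose can block ANGPTL3 while cutting soluble EL's half-life from roughly 25 minutes to roughly 15. Against fresh enzyme, all that decay would count as inhibition. Even against untreated enzyme warmed for 30 minutes, heparin alone can resemble 40% inhibition.

1. Match carryover in all tubes. Yours is 0.1 × 8/100 = 0.008 U/ml, which should not disturb ANGPTL3 inhibition. Check its effect on stability against a heparin-free harvest.
2. On ice, prepare EL alone, EL with heparin, EL with ANGPTL3, and EL with both. Add heparin before ANGPTL3, because it cannot undo established inhibition.
3. Move everything to 37°C together, since ANGPTL3 works poorly at lower temperatures. Withdraw aliquots onto ice at 0, 5, 10, 20, 30 and 60 minutes.
4. Read at room temperature, where spontaneous loss is much slower. Take the linear slope minus the blank as activity.
5. For each condition, fit ln(activity) against incubation time, leaving out readings near background. The slope is −k, and the half-life is ln(2)/k. If the plot bends, interpolate the time to half the starting activity. Compare half-lives within each preparation.
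6. At each time, calculate inhibition without added heparin as 1 − (EL with ANGPTL3 / EL alone). With heparin, use 1 − (EL with both / EL with heparin).
7. Add heparin to a spare aliquot of incubated EL just before reading. An immediate drop suggests assay interference, whereas a gap that needs incubation indicates faster inactivation.

If protection is complete, the two heparin curves will overlap and should both fall faster than EL alone. Rely on your own half-lives, because the evidence is narrow and the mechanism unknown. Do not assume the destabilization applies to other doses, other lipases, cell-bound EL or EL in vivo.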